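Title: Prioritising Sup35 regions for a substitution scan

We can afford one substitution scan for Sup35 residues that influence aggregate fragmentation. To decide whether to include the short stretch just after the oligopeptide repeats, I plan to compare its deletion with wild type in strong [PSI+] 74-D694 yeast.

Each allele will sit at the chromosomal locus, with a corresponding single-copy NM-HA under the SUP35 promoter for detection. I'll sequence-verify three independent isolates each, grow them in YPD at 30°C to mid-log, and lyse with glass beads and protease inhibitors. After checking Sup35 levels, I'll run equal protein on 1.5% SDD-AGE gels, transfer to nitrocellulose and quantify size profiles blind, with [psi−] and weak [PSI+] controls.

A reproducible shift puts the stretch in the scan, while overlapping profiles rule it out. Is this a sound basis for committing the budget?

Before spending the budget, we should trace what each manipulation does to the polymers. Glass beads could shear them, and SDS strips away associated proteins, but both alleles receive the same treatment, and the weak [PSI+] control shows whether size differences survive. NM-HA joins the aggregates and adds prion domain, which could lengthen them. Would it affect both alleles equally? Our plan assumes that it is a passive label, which seems safe because one copy under the native promoter limits overexpression and the matching deletion supplies no wild-type sequence. But neither precaution makes NM equivalent to full-length Sup35. It lacks the folded C-terminal domain, and none of our controls shows how the polymers behave without it.

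Reasoning takes us only as far as that doubt. What has been observed experimentally is that even matching, single-copy NM-HA can erase the modest increase in aggregate size caused by deleting this stretch. The evidence is limited to strong [PSI+] in one background, and the reason is unsettled, but we risk a reproducible false negative that more isolates would only confirm.

We should not commit the budget on overlap in these strains. We should leave out NM-HA and compare three isolates of each allele at matched Sup35 levels on 1.5% SDD-AGE, detecting with an anti-Sup35 antibody whose epitope lies outside the deletion. If that pair differs reproducibly, the stretch goes into the scan.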